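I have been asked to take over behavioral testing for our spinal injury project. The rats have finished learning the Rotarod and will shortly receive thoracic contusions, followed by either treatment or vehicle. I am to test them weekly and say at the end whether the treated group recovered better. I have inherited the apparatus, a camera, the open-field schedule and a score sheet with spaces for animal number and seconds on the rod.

Each number on that sheet will come from a rat first choosing to hold on and then lasting as long as its body allows. So I could write zero for a paralyzed rat fighting to stay up, or for a capable one that just drops. Training will not rule out the second, and I should be ready for a third or more to behave that way.

If a share p opt out regardless of ability, my group means and their gap get multiplied by 1 − p. The variance becomes (1 − p)s² + p(1 − p)m², where m and s are the true mean and standard deviation. Nor can I throw zeros away later, since I would lose the weakest animals. I have to capture the difference while I watch, using rules I commit to today.

The forelimbs are spared, so I will call it an attempt when a rat grasps with its forepaws and makes an effort to remain. I could not use that after cervical injury.

I will stay blind to treatment, run the camera, and note grasp and effort before looking at the timer. Trying and falling earns the time shown. Trying without being able to support itself earns an inability code and 0 s. Jumping, not grasping or passively letting go earns a rest and two retries, plus checks for pain, illness and cage-lid grip. After that I write "refusal" and no number.

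My new sheet needs grasp, hindlimb stepping, outcome, retries, latency, weight and open-field score. I will average each session's attempts, zeros included, and treat sessions with none as missing. I will show refusals by group and week. Worse-off rats might refuse more, so I will also analyze refusals as zeros and say if the verdict moves.

My definition is sensible but unvalidated, and may reveal no effect. A blinded colleague should recode the footage, particularly zeros from rats that step with weight support. I will check late dips against growth, ask whether our numbers allow for refusals, and leave open-field scores primary until a pilot shows good participation.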